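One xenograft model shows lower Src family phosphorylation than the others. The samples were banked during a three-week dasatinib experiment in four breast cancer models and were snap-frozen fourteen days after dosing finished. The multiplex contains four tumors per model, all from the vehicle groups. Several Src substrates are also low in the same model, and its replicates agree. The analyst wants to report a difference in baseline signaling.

Most analysts would check loading and then compare the models directly, and that is the right course here. Low Src signaling needs a different interpretation when the tumors have themselves received weeks of dasatinib, because suppression can linger for one to three weeks after the last dose. These animals received only vehicle, so there is no earlier inhibition to carry over.

Correct each channel using its median in the immunoprecipitation supernatant. For every site, divide the model's mean intensity by the cohort mean and take log2. Test for differences among models using the individual tumors as replicates, and apply Benjamini–Hochberg correction. Confirm that freezing was equally prompt and tumor sizes were comparable, then see whether total protein abundance or immune content accounts for the lower signal.

If the difference survives these routine checks, report it as a baseline feature of that model. No washout series or tumor drug assay is needed. Avoid calling the model resistant on this basis, because Src family phosphorylation alone does not establish what its growth depends on.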